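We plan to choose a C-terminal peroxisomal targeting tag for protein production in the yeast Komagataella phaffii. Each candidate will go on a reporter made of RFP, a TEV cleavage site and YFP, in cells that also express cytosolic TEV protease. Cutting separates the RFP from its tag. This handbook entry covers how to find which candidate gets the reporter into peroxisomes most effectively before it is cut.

1. Rank tags by live confocal imaging, dividing mean peroxisomal by mean cytosolic RFP brightness. Higher ratios indicate better import. In glucose-grown Saccharomyces cerevisiae, western blots show no difference between PTS1 and enhanced ePTS1, although imaging separates them roughly tenfold at high protease.
2. Use one high protease level and one medium throughout, so that every tag faces the same race.
3. Treat imaging as the starting point in Komagataella, where it is unproven. Confirm the order with a protease-free assay, such as enzyme sequestration, and adopt the tag that leads in both.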